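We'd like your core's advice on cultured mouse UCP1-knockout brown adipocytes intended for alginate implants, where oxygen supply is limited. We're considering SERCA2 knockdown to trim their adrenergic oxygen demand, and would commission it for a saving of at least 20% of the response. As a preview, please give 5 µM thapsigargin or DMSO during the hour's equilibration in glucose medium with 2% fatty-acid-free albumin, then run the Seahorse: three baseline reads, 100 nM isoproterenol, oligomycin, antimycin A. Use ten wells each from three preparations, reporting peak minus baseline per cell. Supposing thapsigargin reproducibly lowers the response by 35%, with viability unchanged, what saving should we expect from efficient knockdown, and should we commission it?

A reproducible 35% reduction with unchanged viability would make noise and cell death poor explanations. The albumin also limits uncoupling by released fatty acids, which could otherwise dominate the isoproterenol response in UCP1-knockout cells. The difficulty is whether the drug produces the same cellular state as the knockdown.

An hour in high-dose thapsigargin should inhibit all SERCA isoforms and drain the ER calcium store before isoproterenol arrives. That stops calcium cycling, but it also triggers store-operated calcium entry and ER stress, which can alter cAMP signalling, lipolysis and mitochondrial metabolism. The missing 35% could therefore include respiration that never paid for SERCA pumping. A raised baseline could also shrink peak minus baseline without saving any oxygen. Oligomycin cannot settle the attribution, because other ATP consumers, including fatty acid re-esterification, are sensitive to it as well.

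Even if the whole 35% were the cost of SERCA2 activity, it would not scale with protein loss. Knockdown leaves some pumps working and gives the cells days to adapt. In sustained cycling, uptake matches calcium release, so remaining pumps with spare capacity could carry nearly the same flux at nearly the same ATP cost. Multiplying 35% by an 80% knockdown to predict 28% assumes that pump abundance limits the flux, which complete inhibition does not test. The saving could be close to zero or could exceed your threshold, and the preview cannot distinguish these outcomes.

I would not quote an expected saving or commission the work on that result. Replace the preview with a small transient SERCA2 siRNA experiment in differentiated cells from the three preparations, against a non-targeting control, with protein loss confirmed and the same Seahorse sequence. Commission the full knockdown if it cuts the response by at least 20% through lower stimulated oxygen consumption per cell. If efficient depletion saves less, drop it.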